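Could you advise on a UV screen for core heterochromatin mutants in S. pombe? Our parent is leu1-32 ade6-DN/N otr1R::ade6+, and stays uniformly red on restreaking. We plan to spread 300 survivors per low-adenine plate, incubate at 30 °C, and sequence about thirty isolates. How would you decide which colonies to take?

Spontaneous flickering of the reporter is what most people would ask about, but your parent's stable color answers that.

I would think harder about using a visible scale without knowing where total failure lies on it. That point can move with genetic background, and whatever lies beyond it may reflect a different fault altogether.

For your reporter, clr4∆ is faint pink or almost white with ade6-m210, yet can be plainly pink with your ade6-DN/N. Whiter colonies can be chaperone or RNA polymerase II transcription mutants, whose extra pallor is unexplained, or cells that have silenced a pigment gene. Going for white could therefore spend your sequencing on strains that retain heterochromatin.

Not every lab sees the same shades, so begin by plating your parent and clr4∆, both with ade6-DN/N, for four days under screening conditions. Take colonies that match clr4∆, which I expect to be the pinks, and restreak them beside both controls. Keep near-whites separately only if unconventional regulators interest you. RNAi mutants are pink too, so sort your candidates by tlh RT-qPCR: the transcript rises strongly in clr4∆-like strains and stays largely silent in RNAi mutants.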